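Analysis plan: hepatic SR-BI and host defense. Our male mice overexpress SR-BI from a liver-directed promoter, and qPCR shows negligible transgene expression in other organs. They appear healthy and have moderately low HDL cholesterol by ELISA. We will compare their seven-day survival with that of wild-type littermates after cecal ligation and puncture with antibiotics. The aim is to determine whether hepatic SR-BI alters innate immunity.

A comparison of genotypes alone cannot isolate immunity. Mouse adrenals obtain stored cholesterol from HDL, so a liver transgene can nearly empty them and weaken the corticosterone response.

The primary analysis will therefore use four arms, with each genotype randomized to steroids or vehicle. Immediately after surgery, treated mice will receive 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline containing 3% dimethyl sulfoxide. Half doses will follow daily for four days.

Rescue is defined as steroid-arm survival minus vehicle-arm survival within a genotype. Convergence of the treated groups will not count, because steroids may harm wild-type mice. We will power the genotype-by-treatment test separately, since it needs more animals than detecting a large rescue.

Supporting evidence is limited, so we will first verify the deficit in our line, comparing cortical Oil Red O area and corticosterone between genotypes at baseline and 24 hours. Rescue accompanied by depleted lipid and lower septic corticosterone will indicate an adrenal contribution. Absent rescue, we will pursue other mechanisms.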